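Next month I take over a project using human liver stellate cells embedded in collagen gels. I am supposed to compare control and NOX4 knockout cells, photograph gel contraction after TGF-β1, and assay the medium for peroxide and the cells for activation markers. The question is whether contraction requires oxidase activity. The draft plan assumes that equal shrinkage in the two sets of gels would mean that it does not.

I should silence the remaining oxidase and compare absolute peroxide output before interpreting equal shrinkage. In cultured hTERT-HSC and LX2, marker induction stops only when NOX4 and NOX1 are both depleted, and NOX1 needs no increase in expression to sustain it. Pooled NOX4-edited hTERT-HSC also have more basal H₂O₂, despite losing the induced rise. Results vary across labs, and gel contraction is a different readout, so these are reasons to check my system.

First, I will set up both genotypes with vehicle or 2 ng/mL TGF-β1. I will measure H₂O₂ by Amplex Red at 24 hours, then gel area, α-SMA and collagen I expression at 48.

Second, I will calculate H₂O₂ / (mg protein × hours), using cellular protein so that the gel's collagen does not inflate the denominator. I will compare the rates themselves, because ratios to each genotype's vehicle would disguise a high starting level.

Third, I will examine the other oxidases and their partners, p22phox included, by RT-qPCR and immunoblot. Anything detectable remains a candidate, whether or not it changes.

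Fourth, I may screen with 2.5 µM diphenyleneiodonium. It inhibits other flavoproteins as well, so a relaxed gel would need a viability check and genetic confirmation.

Fifth, and most important, I will transfect both genotypes with scrambled siRNA or siRNA against NOX1 or another candidate before casting the gels, and confirm protein loss. Transient silencing avoids waiting for a stable double knockout that may be hard to obtain.

Sixth, I will repeat the comparison with single and combined knockdowns in unedited cells and a second line.

Contraction impaired only by double depletion will count as redundancy, while persistently high peroxide will send me looking for another source. I am rewriting the plan so that we consider oxidase independence only if the gels still contract when H₂O₂ is low.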